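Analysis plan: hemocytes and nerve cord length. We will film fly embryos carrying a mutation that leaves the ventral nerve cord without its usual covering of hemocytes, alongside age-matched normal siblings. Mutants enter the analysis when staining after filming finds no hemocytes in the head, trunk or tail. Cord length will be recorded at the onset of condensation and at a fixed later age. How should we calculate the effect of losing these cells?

We will compare the two groups directly. An empty cord can mislead when hemocytes are stuck in the head, where they keep secreting and can do more harm than their absence would. Our mutants have no hemocytes anywhere, so there is no such pile to allow for.

For each embryo, we will divide the length lost by the starting length. We will then subtract the mutant mean from the sibling mean and report that difference, with its confidence interval, as the shortening deficit in embryos lacking all hemocyte functions.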